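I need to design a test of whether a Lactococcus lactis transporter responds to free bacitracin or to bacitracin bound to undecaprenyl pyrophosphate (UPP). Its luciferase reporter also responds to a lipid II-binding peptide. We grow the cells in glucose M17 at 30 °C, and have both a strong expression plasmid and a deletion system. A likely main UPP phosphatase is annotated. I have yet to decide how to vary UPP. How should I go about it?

Whichever tool I use, I will be altering a working pathway and watching an output several steps away. That output can change because the target changed, or because the cell's overall capacity to respond did. I need a measurement that tells these apart.

The tempting move is to put the phosphatase on the plasmid and look for dimming. In Bacillus subtilis, that can cost half the signal nonspecifically, with growth and viability intact and the cause unexplained. Other labs have mixed results, so I can only suspect it in Lactococcus. If it happened, though, I could conclude that the complex is sensed when free drug really is.

At low occupancy, complex is proportional to drug times target, so extra UPP should reduce the half-maximal dose (EC50). I will try deleting the phosphatase, then complement it, and carry the overproducer alongside to check for general dimming. A time course will locate an early steady state. At that point I will read light per OD over full subinhibitory series of both drugs, including zero. I will compare raw plateaus before scaling each curve and fitting EC50. If the complex is what matters, the deletion should lower the EC50 for bacitracin and leave the lipid II binder's alone, and that is the result I will require.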